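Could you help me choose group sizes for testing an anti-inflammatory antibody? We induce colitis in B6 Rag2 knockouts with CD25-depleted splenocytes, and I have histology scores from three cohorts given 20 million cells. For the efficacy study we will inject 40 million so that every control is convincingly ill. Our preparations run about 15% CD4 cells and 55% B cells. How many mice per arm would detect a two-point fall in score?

Keep the dose at 20 million, and size the study from your existing scores. At 40 million your controls may stay well, leaving the antibody nothing to improve.

Doubling takes you from 3 to 6 million CD4 cells, accompanied by 22 million B cells. A conventional pool that large, helped by B cells and residual CD25−Foxp3+ cells, can restore regulation after transfer, partly by converting into Tregs. Identical starting percentages do not prevent this.

Stain each preparation for CD4, CD25, Foxp3 and CD19, then inject a total of 3 million divided by the CD4+CD25− fraction. For 80% power at a two-sided 5% level, start with n ≈ 16 × SD²/difference² per arm. For your two-point difference, that is 4 × SD². Add a margin for small samples, ordinal scores and early losses, and fix histology near day 28.

If you still want a higher dose, pilot it beside 20 million before committing antibody. The evidence for the reversal is limited, and your microbiota or depletion efficiency could move the threshold.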